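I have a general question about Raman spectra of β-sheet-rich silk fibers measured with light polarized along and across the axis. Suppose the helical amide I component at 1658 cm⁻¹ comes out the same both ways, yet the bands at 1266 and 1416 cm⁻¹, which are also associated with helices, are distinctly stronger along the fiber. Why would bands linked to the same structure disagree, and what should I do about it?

Keep all three bands in your assessment, and withhold the word "random," because a zero in amide I cannot establish disorder. The pattern you describe does occur in native ribbon silk of Loxosceles laeta, although it should not be presumed in other silks.

Its cause is unsettled. Calculations give α-helices and 3₁-helices nearly equal and opposite amide I anisotropies, so aligned populations of both might cancel. A particular tilt angle can also give zero. Alternatively, the helices may be mostly unoriented, with aligned sheets, turns or side chains supplying polarized intensity at 1266 and 1416 cm⁻¹.

Find out whether the disagreement holds up in your material. For several fibers, fit both polarizations with shared positions, widths and shapes, and obtain P = (I∥ − I⊥)/(I∥ + I⊥) from the heights. Repeat with different numbers and widths of nearby peaks. If the polarization hinges on those choices, it is inconclusive. If it persists, report helix orientation as unresolved, and obtain orientation-sensitive NMR or diffraction evidence before attributing it to cancellation.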